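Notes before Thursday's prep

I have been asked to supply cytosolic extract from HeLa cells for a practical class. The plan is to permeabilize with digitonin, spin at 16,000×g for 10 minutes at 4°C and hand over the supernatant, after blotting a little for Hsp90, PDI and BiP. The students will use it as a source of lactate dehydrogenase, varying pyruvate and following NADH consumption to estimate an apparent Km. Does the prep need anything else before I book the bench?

My first thought is about what else stays in that supernatant. Small membranes sediment poorly at 16,000×g, so a digitonin extract of mammalian cells can contain enclosed cargo even when PDI and BiP are all in the pellet. If I were asking whether a protein had escaped from the ER or an endosome, that could mislead me. I would then spin again at 100,000×g for 30 minutes at 4°C and add ERGIC-53 to the blot.

Here, though, I am collecting lactate dehydrogenase, a known soluble enzyme of the cytosol. It has no membrane to cross, and nobody will infer its location from my fractions. The students only need to see how its rate depends on pyruvate. A few suspended membranes will not change that answer, so half an hour in the ultracentrifuge would gain me nothing.

Hsp90 will show that cytosol came out, and PDI and BiP are still the right checks for ER rupture. I will spin once, keep the supernatant on ice and hand it over as planned.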